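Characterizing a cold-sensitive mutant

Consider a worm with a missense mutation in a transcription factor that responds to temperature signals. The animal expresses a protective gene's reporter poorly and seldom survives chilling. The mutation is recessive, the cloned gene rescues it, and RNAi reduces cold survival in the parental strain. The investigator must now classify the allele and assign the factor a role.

The customary verdict, an inactive activator, overlooks that a switchable factor trapped as a repressor can pass all these tests. Both defects prevent protective induction. To distinguish them, knock down the gene in the mutant itself, including wild-type and empty-vector controls and confirming depletion. Reporter recovery means that the mutant protein actively suppresses expression, although survival should improve only toward the null level. Establish the normal role by comparing endogenous targets in nulls and wild type, both chilled and unchilled, because a null can look normal until induction is required.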